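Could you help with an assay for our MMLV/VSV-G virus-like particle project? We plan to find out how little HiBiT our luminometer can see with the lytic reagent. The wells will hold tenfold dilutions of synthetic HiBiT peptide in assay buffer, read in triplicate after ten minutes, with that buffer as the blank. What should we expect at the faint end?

A faint signal over a bare blank makes me ask whether the sample brings anything besides the feature being measured. Accompanying material can produce a response of its own, which is then mistaken for the specific one. With MMLV/VSV-G preparations, even untagged particles give lytic signal that buffer misses, so scarce cargo must be judged against them.

That problem requires particles in the well, and yours contain only peptide and buffer. Your blank therefore differs from your samples by exactly the thing you are measuring.

Expect light to fall in proportion to peptide until it merges with the reagent's own background. Go ahead with the buffer blank, subtract its mean, and take three standard deviations of the blank as your detection threshold for this series.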